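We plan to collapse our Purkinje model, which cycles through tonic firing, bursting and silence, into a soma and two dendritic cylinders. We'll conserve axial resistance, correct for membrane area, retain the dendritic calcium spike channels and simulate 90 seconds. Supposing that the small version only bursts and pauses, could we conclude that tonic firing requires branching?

Your manipulation changes two things together: the branching, and the distance between two excitable regions. Regions brought closer feel more of each other's voltage, so behaviour that relies on their partial independence can disappear. Correcting area doesn't move them apart again.

Here the soma would probably overwhelm the potassium current that holds back dendritic calcium spikes, starting bursts at once. You would credit branching with something that an unbranched cable can support.

Shortening alone can remove a firing mode: tonic firing in a Purkinje model, but bursting in neocortical pyramidal models. Restore the distance before concluding anything, and don't count on extra dendritic load to substitute. Use three dendritic cylinders, joined to the soma by a thin compartment with the dendrites' active and passive properties. Start it at 400 µm long and 3 µm across, then tune it at your axial resistivity against all three modes, updating the area correction each time. Lengthen it if bursting begins immediately, and try both directions if bursting disappears. If tonic firing returns in this unbranched chain, it doesn't require branches.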